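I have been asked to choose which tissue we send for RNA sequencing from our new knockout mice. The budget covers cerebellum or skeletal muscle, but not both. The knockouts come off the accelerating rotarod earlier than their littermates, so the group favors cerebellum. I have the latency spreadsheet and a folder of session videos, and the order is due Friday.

My choice depends on when the knockouts lose their seconds. Littermates might simply hang on longer, which fall times would disguise as better coordination. Cutting trials at the first passive rotation could erase that real difference.

I'll rescore each video for the first full clinging revolution, the fall and the number of revolutions, then compare time before and after that first revolution. Shorter walking would keep cerebellum plausible. Similar walking, followed by fewer revolutions and earlier drops, would suggest grip or motivation, and I'd want body weights and grip tests before ordering.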